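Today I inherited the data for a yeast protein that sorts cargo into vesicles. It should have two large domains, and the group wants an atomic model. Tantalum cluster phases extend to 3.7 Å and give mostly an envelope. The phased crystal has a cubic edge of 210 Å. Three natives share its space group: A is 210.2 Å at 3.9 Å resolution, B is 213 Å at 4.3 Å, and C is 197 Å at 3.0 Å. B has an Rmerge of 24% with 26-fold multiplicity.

I can improve these phases by averaging between crystals, and the choice of first partner matters most. C is attractive, but an edge 6% shorter may mean that the domains have twisted. One rigid operator would then mix unlike density, and my map is too poor to supply a mask and operator for each domain.

1. I rank the natives by cell difference. A is probably isomorphous and would add little phase information. B differs by 1.4%, which can be enough, so it goes first.

2. I check B's outer-shell I/σ and calculate Rpim ≈ Rmerge/√(multiplicity − 1). That is 24%/5, or about 5%, so its Rmerge is no reason to reject it.

3. I apply density modification to the experimental map, place tentative helices and build a mask around them.

4. I make the indexing consistent and run DMMULTI, giving it only amplitudes and sigmas for B. The molecule starts in the same orientation and position relative to the symmetry axes, and that operator refines.

5. I look for better connectivity and new secondary structure, enough to assign domains and dock homologues roughly. I do not expect side chains, and one domain may stay poor.

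6. Only now do I turn to C. I cut out each domain's averaged density and use it as a separate molecular-replacement model, which avoids the errors in my crude coordinates. If a domain searches badly, I suspect a hinge within it.

7. I check weak solutions geometrically. A top hit with a Z-score near 6 may be right if it adjoins the confidently placed domain. I calculate phases from both together, build fully only if both are interpretable, and confirm with Rfree.

This order has little evidence behind it, and the percentages are not cutoffs. Comparing the domain arrangements in B and C will show whether the protein really moved.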